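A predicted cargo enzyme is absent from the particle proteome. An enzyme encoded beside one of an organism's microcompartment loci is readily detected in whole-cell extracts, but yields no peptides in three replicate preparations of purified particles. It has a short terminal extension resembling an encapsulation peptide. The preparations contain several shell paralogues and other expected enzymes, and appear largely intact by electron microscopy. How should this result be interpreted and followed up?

The result shows that the enzyme is undetectable in the particles recovered, which may not be the particles it belongs to. Because the organism has several loci, the first possibility to check is that the preparation contains a different compartment type. Several shell paralogues can come from one locus, and replicates would repeat the same purification bias.

I would follow up in this order:

1. Map the detected shell proteins and enzymes to their loci using unique peptides. If the candidate's neighbouring shell proteins appear only in whole cells, its compartment was probably lost during purification or never assembled. If they are absent there too, try growth on that locus's predicted substrate. If they are abundant in the particles along with that locus's other cargo, the remaining explanations become more likely. Shell proteins alone are weaker evidence, since they can mix between types.
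2. Track the enzyme and a shell protein from its locus through every pellet, supernatant and gradient fraction, by blot or targeted mass spectrometry. Finding them together in a discarded fraction shows which spin or gradient cut to change. The peptides already seen in whole cells make good targets, and also make poor detectability unlikely, although a low-copy cargo could still be missed. If the organism makes both alpha-carboxysomes and Pdu compartments, either standard purification may miss the other type despite their similar sizes. Check by splitting the culture before lysis, running both protocols and looking for both sets of cargo in each.
3. If the enzyme is soluble, distinguish leakage from a cytosolic location. Shells that look intact can lose cargo, so compare a rapid, detergent-free preparation, with and without mild crosslinking before lysis. Where the enzyme is recovered, test protease protection on uncrosslinked intact and disrupted particles to separate enclosure from surface binding.
4. Test the extension by comparing the full-length enzyme with a deletion, and a fluorescent reporter with and without the extension. Keep expression near native levels and tags at the opposite end. Include a shell-deficient background, because aggregates also form puncta. If genetics is impractical, use immunogold labelling of sections.

If the correct compartment is present, retains its other cargo, and the enzyme remains diffuse in cells, conclude that it is probably cytosolic under those conditions. It could still serve the pathway from outside the shell.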